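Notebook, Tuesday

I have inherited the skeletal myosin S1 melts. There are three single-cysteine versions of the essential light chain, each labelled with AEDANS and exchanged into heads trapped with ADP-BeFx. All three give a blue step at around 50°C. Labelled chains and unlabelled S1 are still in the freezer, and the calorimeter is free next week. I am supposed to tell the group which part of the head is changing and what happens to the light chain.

My first thought is burial in denatured protein, but that assumes a departing chain would go red. The free chain makes its own environment for the dye and can be about 5 nm bluer. Evidence for that direction is slim, so I need my own references.

1. Before anything else, I will record each labelled chain free and bound, unheated, in matching buffer. If free is bluer, release predicts my step. If they match, release alone cannot account for it.

2. I will excite at 365 nm, normalize L = I450/I535 and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to get the midpoint T0.5 and width d.

3. I will heat each chain alone. Constant L would suggest that the event needs the complex.

4. I will compare sites near and far from the interface. Similar transitions would favour wholesale unfolding or release over one broken contact.

5. I will add an equal mass of αB-crystallin and monitor scattering. If aggregation moves later while the step stays put, aggregation is not its cause.

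6. I will withdraw aliquots along the ramp, cool them, spin at 140,000 g for 20 minutes and run the supernatants on gels. Light chain left after the heavy chain pellets supports release. Recovering only about half would be reasonable, since aggregates may trap some.

7. I will run calorimetry and tryptophan I320/I365, with every ramp at 1°C/min because denaturation is irreversible. Crystallin contains tryptophan, so it stays out of those fluorescence runs. With this nucleotide, I expect the dye step near the first calorimetric transition, several degrees before tryptophan reports motor-domain melting.

If everything agrees, I will tell the group that the chain probably dissociates as the regulatory domain unfolds. I cannot say which comes first, and pelleting cannot time release because it needs aggregation. The dye may also miss transitions, particularly without nucleotide.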